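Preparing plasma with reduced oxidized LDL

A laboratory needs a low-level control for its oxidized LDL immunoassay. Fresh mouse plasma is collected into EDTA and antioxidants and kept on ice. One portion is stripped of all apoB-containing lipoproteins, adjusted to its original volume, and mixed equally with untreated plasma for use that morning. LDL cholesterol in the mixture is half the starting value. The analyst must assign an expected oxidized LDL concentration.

The usual approach is to assume that oxidized LDL falls in step with LDL cholesterol. This can fail in living mice given a secretion blocker, where continuing oxidation may leave half as many particles, each about twice as oxidized. Here, however, the particles were removed in a tube, from cold plasma protected against further oxidation. Those remaining are a representative share of the originals. Relative LDL multiplied by relative oxidation per particle is therefore 0.5 × 1 = 0.5. Assign half the starting concentration and use the control as usual.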